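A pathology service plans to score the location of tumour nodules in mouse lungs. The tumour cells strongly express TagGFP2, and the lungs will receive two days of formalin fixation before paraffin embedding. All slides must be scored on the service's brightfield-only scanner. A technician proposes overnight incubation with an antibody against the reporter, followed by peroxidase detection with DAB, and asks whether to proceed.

**1. What is the essential step for making the reporter scorable?**

It must be stained chromogenically. The required scanner records transmitted light and cannot detect fluorescence, however much survives. DAB leaves a brown deposit that it can record.

**2. When would going straight to antibodies waste time?**

It can do so when a fluorescence microscope may be used and the aim is simply to locate strongly expressing cells. Such cells can stay visible in mouse lung after formalin and paraffin, so dewaxing, rehydrating and mounting with DAPI may suffice. Results vary across labs, so that route needs checking against reporter-negative tissue and an immunostained adjacent section.

**3. Should the technician try that route here?**

No, because even brilliant native fluorescence would give this scanner nothing to score. The technician should dewax and rehydrate, perform the retrieval that the antibody requires, and block endogenous peroxidase and nonspecific binding. Primary antibody, peroxidase detection, DAB and a counterstain follow, with positive and reporter-negative controls included. The staining should go ahead as proposed.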